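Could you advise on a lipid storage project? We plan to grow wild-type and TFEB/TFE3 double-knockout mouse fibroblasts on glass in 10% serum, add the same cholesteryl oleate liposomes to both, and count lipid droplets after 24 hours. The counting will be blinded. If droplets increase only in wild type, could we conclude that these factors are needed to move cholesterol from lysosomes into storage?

You would be assigning the whole effect of a deletion to one late step. Because a protein often supports several processes, removing it can interrupt more than the one you had in mind. The scaffold protein TKS5 is a useful warning: a double mutation meant to remove lipid binding also removes association with a partner protein, making lipids look essential for its localization when they contribute modestly.

Your cargo has to enter the cell before it can be stored. If the deletion hinders entry, droplets will be scarce even with a healthy storage pathway, and you would report a transport defect that isn't there.

These knockouts can take up less even in full medium. They can accumulate less dextran, probably through reduced pinocytosis, and gain no detectable cholesterol from liposomes. Not every lab finds a deficit, so test your own pair first.

Run several doses and times, including early ones, with higher doses for the knockout. Wash, measure total cholesterol per milligram of protein, and subtract the vehicle value. Confirm with labelled liposomes that cargo reaches lysosomes. Then choose concentrations that load both lines equally and count droplets. A remaining gap would support a role after uptake. If the loads never overlap, report that question as unresolved.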